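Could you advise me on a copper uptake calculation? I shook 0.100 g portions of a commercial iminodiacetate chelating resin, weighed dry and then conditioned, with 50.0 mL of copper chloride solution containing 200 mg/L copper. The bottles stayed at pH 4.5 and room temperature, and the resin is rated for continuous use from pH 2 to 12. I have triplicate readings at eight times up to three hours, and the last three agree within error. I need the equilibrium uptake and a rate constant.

Go ahead with an ordinary kinetic fit. A short test can overstate equilibrium uptake when a solid captures metal, transforms in the solution and lets some go. ZIF-8 can do this in copper chloride, although laboratories report mixed results, so anyone using it should check with a longer run. Your resin chelates copper strongly and is well within its working range, so you have no reason to expect that behaviour.

1. Convert each concentration to uptake with q = (C₀ − Cₜ)V/m. For your bottles, this is (200 − Cₜ) × 0.500 mg/g, with Cₜ in mg/L.
2. Average the last three uptakes for each replicate, and report the overall mean and standard deviation.
3. Fit the pseudo-second-order model, t/q = 1/(kqₑ²) + t/qₑ. On a plot of t/q against t, equilibrium uptake qₑ is 1/slope, and the rate constant k is slope²/intercept.
4. Inspect the residuals as usual, and confirm that qₑ is close to your average.

Quote the dose, pH, temperature and starting concentration with the results. Your existing readings are enough.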